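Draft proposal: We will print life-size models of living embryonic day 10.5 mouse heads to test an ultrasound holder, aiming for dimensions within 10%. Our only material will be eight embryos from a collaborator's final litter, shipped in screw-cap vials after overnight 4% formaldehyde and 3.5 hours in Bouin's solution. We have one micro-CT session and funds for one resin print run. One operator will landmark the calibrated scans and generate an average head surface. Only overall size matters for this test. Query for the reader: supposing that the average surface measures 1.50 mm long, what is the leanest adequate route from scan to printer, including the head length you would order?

A 10% tolerance on a head this size is about 0.15 to 0.2 mm, and most of the errors are well below that. Calibrated micro-CT voxels of several microns contribute little. A single operator's landmarking bias might be a few tens of microns, as might the error of a fine resin printer. If individual embryos vary by 10%, averaging eight leaves about 3.5% uncertainty, although one litter may sit somewhat early or late for its nominal stage.

The largest term enters before scanning. The target is a living head, whereas the scanned object is very watery embryonic tissue exposed to formaldehyde and then acidic Bouin's solution. That treatment can be expected to shrink it, plausibly by a tenth to a third in length, although laboratories report mixed results on this effect. All eight specimens share the bias, so averaging cannot remove it, and scanner calibration only ensures an accurate measurement of the shrunken head. Printing at 1.50 mm would probably use up or exceed the whole tolerance.

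The applicants cannot measure their own shrinkage, since the embryos arrive fixed and no further litter exists. The correction must therefore be an estimate. Taking roughly a quarter as the linear loss for this double fixation gives 1.50 divided by 0.75, or 2.0 mm. That print would be within 10% for living lengths of 1.82 to 2.22 mm, corresponding to shrinkage of about 18% to 32%, which covers much of the plausible range. Uneven collapse around the brain ventricles could distort local shape, but only overall size matters here, so regional correction would be wasted effort.

Scan once, average the surfaces, enlarge uniformly by 1.33, and order heads 2.0 mm long in the single print run. Describe that length as an estimated living size, assuming 25% linear fixation shrinkage. I am confident that enlargement is needed, but only moderately sure that this factor lands within 10%.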